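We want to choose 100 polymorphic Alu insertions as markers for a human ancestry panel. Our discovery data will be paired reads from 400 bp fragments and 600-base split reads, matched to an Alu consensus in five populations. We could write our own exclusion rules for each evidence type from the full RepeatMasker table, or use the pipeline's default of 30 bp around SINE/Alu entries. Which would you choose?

The default assumes that misleading signals come only from things bearing the target's name, and only from very close by. Similarity searches, though, also find the target's relatives, and an indirect measurement can place a signal some way from its source. Errors tied to sequence that everyone carries can then look like common variants.

For you, the relative is 7SL RNA, from which Alu arose, and which RepeatMasker lists under srpRNA. The indirect measurement is the read pair: an unusually long or short fragment ending in a reference Alu can suggest an insertion hundreds of bases off. Either could appear in some donors and be missed in others, so you'd design assays for attractive markers that don't exist.

Write your own rules. Pull out the 7SLRNA entries, add 200 bp on both sides, and reject any candidate there. That width is a working value, and should cost few candidates. Next, extend all Alu entries by one fragment length, using an upper percentile from your libraries, and reject calls there that rest solely on pairs. Keep those with uniquely anchored long split reads, because fragment length doesn't affect them and this mask covers much of the genome. Leave unrelated repeat families unmasked.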